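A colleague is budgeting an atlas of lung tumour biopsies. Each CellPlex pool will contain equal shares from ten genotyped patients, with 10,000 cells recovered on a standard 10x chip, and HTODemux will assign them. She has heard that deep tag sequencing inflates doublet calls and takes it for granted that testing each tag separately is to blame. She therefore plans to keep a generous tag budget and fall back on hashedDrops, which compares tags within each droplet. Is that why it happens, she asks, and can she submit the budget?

The effect is real in exactly this material. Past an optimal depth, HTODemux and GMM-Demux increasingly call single cells doublets, so she could pay more for a smaller atlas. The rise is certainly technical, since sequencing cannot alter what a droplet held.

Her explanation is less secure. Judging tags separately might let deeply read background register as a second positive. It could also be that untuned thresholds break down only where background is high. A replacement should therefore be chosen on its performance, and hashedDrops is a poor fallback. At its defaults it often does worse than HTODemux and can leave almost every singlet unassigned in noisy data. Setting confident.min=0.5 recovers them but, as with hashSolo, more than half of real doublets can then slip through.

She should revise the plan as follows.

1. Sequence the first pool to about 100 tag counts per cell, where most callers already do well, and keep the remaining library.
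2. Fix the cell barcode list and take 1%, 10%, 50% and 100% of the tag reads.
3. Run HTODemux alongside CellBouncer's demux_tags or deMULTIplex2 at every depth. Both are among the most accurate across depths, with demux_tags slightly ahead on very sparse counts.
4. Plot the doublet fractions, looking for HTODemux to keep climbing while the alternative plateaus.
5. Compare the calls with patient genotypes. Loading predicts about 8% × (1 − 10 × 0.1²), or 7%, but the truth can exceed twice that, so genotypes take precedence.
6. Count the alternative's missed doublets and unassigned cells. For all its accuracy, deMULTIplex2 has no advantage in catching real doublets.

If HTODemux overcalls but the atlas pipeline requires it, she can try thinned counts or a stricter threshold, then repeat the comparison to see whether it helped.

She should submit a budget for modest tag depth with a caller that passes these checks. Noisy biopsies might repay further reads, so she should add a reserve, released only for pools still gaining correct assignments at full depth.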